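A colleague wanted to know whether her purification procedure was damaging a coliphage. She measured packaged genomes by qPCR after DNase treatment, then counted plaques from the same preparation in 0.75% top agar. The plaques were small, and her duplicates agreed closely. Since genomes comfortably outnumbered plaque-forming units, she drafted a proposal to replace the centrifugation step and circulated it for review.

The proposal should wait until the plaque count has been checked. Conventional overlays of 0.5–0.75% can put a titer severalfold too low, making healthy particles appear inactive. Close duplicates cannot reveal this because both share the same gel.

She should titer again with 0.3% bacteriological agar over a 1.5% base, including 0.2% and 0.5% overlays from the same dilutions. Each should be plated in duplicate on three independent occasions, with matching host density, overlay volume and incubation. She should resist substituting agarose for its purity. At an equally low percentage, it can cut plaque width by half or more and reduce the count too.

For each gel, she should divide plaques by the product of milliliters plated and dilution, then find where log titers level off as the agar softens. This check matters because the size of the effect is poorly established across phages. Using the softest reliable overlay on that plateau, she can compare PFU per genome before and after centrifugation. Even then, excess genomes alone would not prove damage, since a plateau does not guarantee that every infectious particle was detected.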